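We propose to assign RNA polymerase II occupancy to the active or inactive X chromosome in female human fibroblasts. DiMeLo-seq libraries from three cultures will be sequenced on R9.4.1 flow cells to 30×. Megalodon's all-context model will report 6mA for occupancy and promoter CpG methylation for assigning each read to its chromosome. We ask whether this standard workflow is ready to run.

Review: The proposal classifies molecules by one mark while depositing another next to it. Where both affect a single signal, the added mark can degrade the classification, probably by creating patterns that the software doesn't know.

Here, polymerase-bound promoters will collect 6mA, so the reads showing occupancy will have the least dependable chromosome assignments. The direction of the CpG error is unsettled, but active-X reads wrongly scored as methylated would look like escape from inactivation.

I recommend revising the calling step first. Megalodon's joint model loses much of its CpG accuracy on these reads, whereas hidden Markov model callers retain theirs even with no model of 6mA. Assign reads using Nanopolish or nanoHiMe CpG calls, accepting only log-likelihood ratios ≥ 1.5 or ≤ −1.5. Measure occupancy from separate 6mA calls in windows of about 50 bp, and link the two by read identifier and position.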